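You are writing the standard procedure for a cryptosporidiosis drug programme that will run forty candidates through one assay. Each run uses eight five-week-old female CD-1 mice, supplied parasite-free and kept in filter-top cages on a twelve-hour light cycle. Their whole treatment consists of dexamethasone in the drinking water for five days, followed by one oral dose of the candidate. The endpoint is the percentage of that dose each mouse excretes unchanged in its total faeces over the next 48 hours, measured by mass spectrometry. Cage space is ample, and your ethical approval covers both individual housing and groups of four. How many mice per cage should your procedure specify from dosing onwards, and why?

The endpoint is a fraction of each animal's own dose, so the faeces must be attributable to that animal. Groups of four have a real welfare advantage, and a pooled collection would still estimate mean recovery. But it would turn eight individual measurements into two cage averages, and cage mates would exchange drug by eating one another's pellets. Cross-infection is irrelevant despite the programme's purpose, since these mice are parasite-free and are never challenged.

The weaker assumption is that isolating a mouse makes its faecal recovery a clean measure of one passage through the gut. Mice also eat their own faeces. Unchanged drug swallowed again gets another opportunity for absorption or metabolism, or may still be inside the animal at 48 hours. Recovery would then be low although the collection looked normal, particularly for the poorly absorbed compounds this programme may favour.

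That objection does not rescue group housing, which permits the same recycling and adds transfer between animals. It does bear on the floor. A grid that lets pellets fall out of reach reduces reingestion and avoids losing them in bedding, although it cannot prevent feeding directly from the anus. I would accept that remainder in a comparative screen, since restraint devices bring their own distress and disturb feeding. Urine matters too, because drug absorbed and excreted unchanged by the kidney could soak into pellets and be counted as faecal.

Isolation may alter gut transit, but it lasts only two days, is approved and applies to all forty candidates. Dexamethasone pretreatment is likewise common to every run and gives no reason to share cages.

Specify one mouse per cage from dosing through the 48-hour collection, because individual recovery requires attributable faeces and no drug transfer between mice. I am confident of that choice. Use a grid-floored metabolic cage that separates urine from faeces, to reduce the risks of reingestion and urinary contamination.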